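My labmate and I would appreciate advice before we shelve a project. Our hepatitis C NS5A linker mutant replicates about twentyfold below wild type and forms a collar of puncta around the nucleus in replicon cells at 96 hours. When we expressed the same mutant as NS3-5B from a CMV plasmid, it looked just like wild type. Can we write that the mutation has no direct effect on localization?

The normal picture comes solely from CMV expression, which supports only "no detectable difference in this expression system." It cannot tell you why the collar forms during replication.

Return to the replicon and add two mutants from a separate functional region, such as domain II, that are also about twentyfold down. Verify this using each construct's 96-hour to four-hour luciferase ratio, divided by wild type's, and make sure NS5A levels drop comparably.

Image them alongside your mutant, wild type and a polymerase-dead control, adding a phosphomimetic if you changed a phosphosite. Sample positive cells randomly, measure how far each punctum lies from the nearest nuclear edge, and count puncta separately. Compare cell summaries over independent experiments. To control confluence, mix separately electroporated, distinguishably tagged cells on one coverslip, using tags that spare replication.

A collar unique to your mutant is not explained by low replication alone, whereas a shared collar leaves specificity unproven. Reports from different groups conflict, so check your own system, ideally running CMV and T7 constructs side by side, each with wild type.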